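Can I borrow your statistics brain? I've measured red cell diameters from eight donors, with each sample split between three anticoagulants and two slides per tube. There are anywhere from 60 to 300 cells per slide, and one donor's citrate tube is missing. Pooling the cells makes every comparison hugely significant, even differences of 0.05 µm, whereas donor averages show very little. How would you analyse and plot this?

Treat the donor as your unit of replication, so n is eight. Pooling treats related cells as independent, which produces those tiny p values. Do keep the pairing, though, because an unpaired comparison of donor averages can bury a consistent effect.

- Average the cells on each slide, then the two slides, giving 23 tube means. Even 60 cells gives a reasonably precise mean, so unequal counts matter little.
- Fit a mixed model, in R `lmer(diameter ~ anticoagulant + (1 | donor), data = tubes)`. This retains the donor with no citrate tube.
- Report pairwise differences in µm with 95% confidence intervals, using emmeans with Kenward-Roger degrees of freedom and Tukey adjustment.

Paired t tests with Holm correction are a good simpler alternative, with seven pairs for the citrate comparisons. If you model individual cells instead, include random effects for donor, tube and slide.

Plot the tube means by anticoagulant, with a coloured line joining each donor and slide means as faint dots. Beside that, show the paired differences and their intervals against zero.

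Decide what difference would matter biologically before interpreting them. If the intervals exclude it, you have a useful negative result. If they're wide, you need more donors, or more slides if duplicates disagree, since smear thickness and drying affect diameter.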